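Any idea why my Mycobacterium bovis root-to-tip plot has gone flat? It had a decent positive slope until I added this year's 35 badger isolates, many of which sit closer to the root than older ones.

My best bet is that real SNPs are being missed in the new batch. M. bovis gains well under one SNP per genome per year, so losing a few erases years of signal. I'd check these in order:

1. The new isolates may have lower depth or different processing. If uncertain sites become the reference base, tips get pulled towards the reference. Plot the regression residuals against depth and missingness, and inspect reads at SNPs their clade should carry. Fix it by recalling everything through one pipeline, masking poor sites as N.

2. The root may have moved, especially with TempEst's best-fitting option. Root on an outgroup and regress only the old isolates in the new tree. If their slope needed that rerooting to return, keep the root fixed.

3. The badgers may carry a different lineage. If they cluster together and their calls are sound, analyse each clade separately.

4. Dates may have been misread, so confirm that all 35 plot at this year.

The quickest test of the first is to put a few old isolates through this year's pipeline, downsampled to the new depth, and see whether they slide rootwards.

If everything checks out, the temporal signal may simply be weak, which is common in M. bovis. Run a date-randomisation test, and use a published rate prior if it fails.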